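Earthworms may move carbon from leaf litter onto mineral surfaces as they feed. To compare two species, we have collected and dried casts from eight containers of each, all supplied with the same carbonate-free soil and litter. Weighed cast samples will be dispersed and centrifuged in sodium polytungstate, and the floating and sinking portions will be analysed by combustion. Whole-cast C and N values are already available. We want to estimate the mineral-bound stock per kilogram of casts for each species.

**Preparation.** The sinking portion will receive no water rinses. After exposure to so much sodium, desalting it would carry off organic matter that further spinning cannot retrieve. For topsoils, the penalty is about a tenth of all carbon over three rinses. Its size in casts is not established, so we will rinse spare duplicates and measure carbon in their washings.

Because reagent stays behind, we will buy low-nitrogen polytungstate and test the powder for both elements before starting. We will draw off the liquid, transfer each pellet to a preweighed dish, and evaporate everything, transfer water included, at about 50 °C until the weight is steady. The whole salty residue will be weighed, milled and kept desiccated, and the analyser operator will be told what it contains.

**Calculation.** Mineral-bound C is the residue's C concentration times its mass, salt included, divided by the initial dry cast mass. N is treated identically. Subtracting the salt weight would understate both stocks.

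**Checks.** Before comparing species, we will total the fractions against whole-cast values. Nitrogen recovery exceeding 100% will prompt a search for contamination.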